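A radiologist might assume that a CT scanner's body-size correction suits any material. But a dual-energy correction built for iodine overcorrects calcium, whose attenuation ratio changes less with size. Reducing image noise leaves the error intact, as with any bias inherited from a calibration.

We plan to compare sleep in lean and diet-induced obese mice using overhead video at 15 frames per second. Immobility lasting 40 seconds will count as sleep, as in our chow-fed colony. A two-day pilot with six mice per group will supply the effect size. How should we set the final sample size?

The calculation rests on a rule from one population, which may make a second look too similar. Lean mice are the iodine here, and obese mice the calcium. If the pilot shrinks the difference, we would order too many animals or abandon a real effect, and replication would remove no bias.

Beam-break scoring can erase obese mice's extra sleep, whether the cutoff is 20, 30, 40 or 50 seconds. Video is only under suspicion, but it too measures movement, and diet can change sleep without a corresponding change in activity.

1. Record EEG/EMG alongside video in both pilot groups, through both light phases.
2. Compare the groups' mean errors, calculated as video sleep minus EEG sleep.
3. Size the experiment from EEG variability and an expected difference of one to two hours daily.
4. Report beam counts or unvalidated video as locomotor activity only.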